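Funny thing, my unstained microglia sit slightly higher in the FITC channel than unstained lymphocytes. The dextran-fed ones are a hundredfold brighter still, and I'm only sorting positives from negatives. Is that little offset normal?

Yes, that's normal. Microglia are larger and more granular than lymphocytes and carry more flavins and lipofuscin, so they autofluoresce more in the FITC channel. With a hundredfold separation, it won't affect your sort. Just set the negative gate on unstained microglia rather than lymphocytes, put the positive gate comfortably above it, and go ahead.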